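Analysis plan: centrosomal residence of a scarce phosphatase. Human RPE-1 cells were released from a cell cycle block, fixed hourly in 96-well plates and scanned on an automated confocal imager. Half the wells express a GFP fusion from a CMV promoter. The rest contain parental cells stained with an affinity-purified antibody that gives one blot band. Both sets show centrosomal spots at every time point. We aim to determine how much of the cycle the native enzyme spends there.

The usual analysis would count positive centrosomes and treat agreement between labels as confirmation, but both can err toward permanence. Excess fusion can occupy centrosomes outside its normal window. The antibody may also recognize a permanent component of similar size, hidden within the single band. These plates therefore leave native timing open.

We will instead insert mNeonGreen at the endogenous locus without an added promoter and confirm it by genomic PCR. If it is dim, we will use tandem copies and leave expression unchanged. Growth and mitotic duration will be compared with the parental line.

We will film cells with red tubulin through interphase and division, score arrival and departure relative to mitotic entry and anaphase, and report means, standard deviations and cell numbers. Residence time divided by cycle length should roughly match the positive fraction of unsynchronized cells.

A healthy knock-in will take precedence, with negative stages reported as "not detectable." Cross-reaction will remain a conjecture unless staining of depleted cells supports it.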